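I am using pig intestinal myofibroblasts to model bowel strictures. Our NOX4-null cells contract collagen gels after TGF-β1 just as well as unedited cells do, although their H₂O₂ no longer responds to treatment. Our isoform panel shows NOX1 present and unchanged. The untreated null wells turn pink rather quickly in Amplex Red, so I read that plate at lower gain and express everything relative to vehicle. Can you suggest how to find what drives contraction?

Those quickly colouring untreated wells suggest that your null cells make more H₂O₂ at rest, which lower gain and vehicle normalisation would disguise. NOX1 can supply that peroxide with no increase in expression, accompanied by a rise in its partner p22phox. Contraction may therefore still depend on an oxidase.

The decisive step is to rerun both genotypes, with and without TGF-β1, on one plate at one gain with H₂O₂ standards. Divide the amount formed by mg protein and hours, then compare the four values.

If the null cells stay high, extend your panel to CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, and confirm differences by immunoblot. Whether extra p22phox causes the activity remains a hypothesis. Then transfect the null cells with NOX1 or control siRNA, as a stable double knockout may fail. NOX1 is implicated only if peroxide and induced contraction both decrease. Otherwise, try the other detectable isoforms.

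Other groups have had mixed results, so check any redundancy with single and paired knockdowns in unedited cells and another line.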